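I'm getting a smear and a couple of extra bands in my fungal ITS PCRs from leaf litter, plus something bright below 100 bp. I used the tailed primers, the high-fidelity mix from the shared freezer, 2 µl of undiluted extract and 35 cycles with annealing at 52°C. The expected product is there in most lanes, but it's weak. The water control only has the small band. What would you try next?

I'd dilute the extract tenfold, raise the annealing temperature and drop to 30 cycles. The smear and extra bands most likely reflect nonspecific priming, since 52°C is low for many high-fidelity mixes, while humic substances in litter may be weakening the real product. The small band is almost certainly primer dimer, and its presence in the water control doesn't imply contamination.

Test two representative extracts undiluted, at 1:10 and at 1:50, each at about 52, 55, 58 and 61°C. Include water and a known fungal DNA. Improvement with temperature points to mispriming, while a stronger band after dilution points to inhibition or excess template. Check which enzyme is in the mix and use its manufacturer's annealing calculator, entering only the part of each primer that binds the template. Choose the lowest temperature that gives a clean result, because excessive stringency loses fungi with primer mismatches.

To reduce the dimer, use about 0.2–0.3 µM of each primer and a hot-start enzyme. If yours isn't hot-start, set up on ice and load a preheated block. An extension of 30 seconds is usually enough for ITS1 or ITS2. If even the positive control is weak or smeared throughout, try a fresh aliquot of mix and fresh primer dilutions, as shared stocks may have been thawed repeatedly.

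Where dilution helps but the yield stays low, add BSA at about 0.4 mg/ml final. Stubborn extracts can go through an inhibitor-removal column. If mispriming persists instead, try a touchdown from 65°C to 56°C, dropping one degree per cycle, followed by 20–25 cycles at 56°C.

Don't aim for one sharp band, though. Fungal ITS length varies considerably, so extra bands within roughly 250–600 bp for ITS1 or ITS2 may be real community members, and cutting out a single band would bias your results. Once the background is reduced, remove the remaining dimer with a bead cleanup at about 0.8–0.9× before indexing, because tailed dimers also get indexed and waste reads.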